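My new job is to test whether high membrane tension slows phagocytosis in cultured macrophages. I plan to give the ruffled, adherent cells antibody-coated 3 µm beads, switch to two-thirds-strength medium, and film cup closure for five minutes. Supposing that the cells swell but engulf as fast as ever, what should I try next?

I would be imposing a volume and trusting a force to follow. Yet a surface with material tucked away can grow by letting it out, without becoming any tighter.

Here the ruffles are the store. Volume should rise by at most half, which needs only about 30% more area in a round cell. If the ruffles cover that, I could dismiss tension without ever having changed it.

Neutrophil-like cells can swell to almost twice their volume with no measurable increase in tether force, probably by unfolding. Reports from different labs conflict, and for macrophages this is only my suspicion, but swelling alone won't show that tension rose.

So my next experiment would be to pull tethers from the same macrophages before and after dilution, within my filming window, alongside an isotonic sham. If force stays level, I'll step down through stronger dilutions, checking that the cells still exclude dye. I'll repeat the bead assay at the mildest one that measurably raises force.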